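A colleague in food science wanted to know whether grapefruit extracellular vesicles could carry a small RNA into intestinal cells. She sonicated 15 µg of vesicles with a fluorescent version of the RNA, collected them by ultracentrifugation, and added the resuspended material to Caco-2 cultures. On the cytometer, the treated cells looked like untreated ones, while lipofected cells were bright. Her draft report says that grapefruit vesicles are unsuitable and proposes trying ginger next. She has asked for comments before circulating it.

The conclusion is premature, because nothing shows that loaded vesicles ever reached the cultures. Collecting such a small amount by ultracentrifugation can wipe out most of its associated fluorescence in one step. Lipofection shows that the label is detectable, but cannot reveal that loss. Ginger would face the same risk.

She should repeat the experiment and apply the loading mixture whole. A suitable starting point is 15–50 µg of vesicles with 1 nmol of RNA in 20 µL of cell-compatible buffer, diluted to 250 µL on about 100,000 cells. Comparison wells need that buffer and all 1 nmol without vesicles, giving 4 µM in each. After four hours and a cell wash, the fluorescence above the RNA-only wells estimates vesicle-dependent uptake. Percent positive should accompany it.

Evidence for this loss is thin and may not transfer to plant vesicles. She can check by capturing aliquots on aldehyde/sulfate latex beads before and after spinning, with RNA alone as a blank. Bright beads beforehand and dim beads afterwards would implicate the cleanup.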